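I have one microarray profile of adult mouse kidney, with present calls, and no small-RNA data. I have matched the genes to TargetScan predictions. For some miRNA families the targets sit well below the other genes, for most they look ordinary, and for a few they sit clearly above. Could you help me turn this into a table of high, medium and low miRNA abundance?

Within one profile, target shifts inform in only one direction. Lowered targets suggest an abundant miRNA, but miRNAs with raised targets are not detectably scarcer than those with ordinary targets. Your table therefore needs two classes.

For each family with over 50 present, conserved targets, run one-sided Wilcoxon and Welch tests for lower log expression against all present predicted targets. Label families with p < 0.1 in both "possibly abundant" and the rest "no detected repression". Raised sets tend to have long, GC-poor 3′UTRs, so their position may reflect the genes themselves.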